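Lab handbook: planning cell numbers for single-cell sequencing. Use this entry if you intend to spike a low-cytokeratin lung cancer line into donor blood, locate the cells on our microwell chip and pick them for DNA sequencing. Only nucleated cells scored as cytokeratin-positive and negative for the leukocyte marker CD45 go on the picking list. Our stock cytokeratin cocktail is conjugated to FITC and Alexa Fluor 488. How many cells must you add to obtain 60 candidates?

About nine in ten low-cytokeratin lung cells spiked into blood go undetected on microwell chips with this directly labelled cocktail, although most cytokeratin-rich cells show up. Planning from a rich line would leave you badly short.

1. Incubate fixed, permeabilised cells with unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes, then wash three times. This begins an indirect stain, which finds roughly half to three-quarters.
2. Add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE clone 5B1 at 1:11 and DAPI at 0.5 µg/mL for 20 minutes, then wash three times. The subclass-specific secondary ignores 5B1, an IgG2a, so leukocytes do not turn green.
3. Divide the target by 0.5 to allow for missed cells. For 60 candidates, add at least 120.

A new colleague asks, "Can I count on that, and what if I come up short?"

Count on a large gain, but incomplete detection. If you fall short, repeat with cells prelabelled with a fixable tracker and a cytokeratin-rich control. Improve recovery if tracked cells vanish, and troubleshoot staining and imaging if the control stains poorly. If only your line stays dark, try adding a non-cytokeratin marker, an unproven remedy, and retest before picking.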